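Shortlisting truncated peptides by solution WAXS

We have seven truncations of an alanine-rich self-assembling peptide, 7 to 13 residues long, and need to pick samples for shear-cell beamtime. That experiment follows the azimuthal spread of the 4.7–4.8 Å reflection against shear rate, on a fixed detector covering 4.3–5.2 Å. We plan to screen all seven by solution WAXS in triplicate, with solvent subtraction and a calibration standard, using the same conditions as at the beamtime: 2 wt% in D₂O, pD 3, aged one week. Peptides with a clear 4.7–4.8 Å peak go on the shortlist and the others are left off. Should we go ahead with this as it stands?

The thing to ask is whether your screen could reject a peptide that would have given useful shear data, or pass one that can't.

Alanine-rich sequences can assemble without a strong 4.7–4.8 Å peak. Some pack as helices, and tightly packed alanine sheets can scatter most strongly near 4.4 or 5.3 Å. That would matter if you were asking which truncations assemble at all. But your experiment follows one particular reflection on a fixed detector, so a peptide lacking it is of little use for this beamtime, however interesting its structure.

Next is the solvent. D₂O can shift assembly relative to H₂O, and at pD 3 the protonation of the termini, along with any residual TFA, may affect short peptides considerably. You are matching solvent, pD, concentration and age, though, so those effects apply to both measurements. Water also contributes a broad background with its maximum near 3.1 Å, but your subtraction should handle that beneath a comparatively sharp strand-spacing peak. A reflection too faint to see clearly at 2 wt% would be a poor basis for measuring azimuthal widths, where the counts get divided among sectors.

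Then there is shear itself, which can create or break assemblies as well as orient them. A negative sample might conceivably develop the peak under flow, but after a week of ageing that is a speculative use of scarce beamtime, and it would mix formation kinetics into an alignment measurement. Conversely, a positive sample might align poorly, but finding that out is what the shear experiment is for. Any alignment from loading the capillary mainly redistributes intensity around the ring and is unlikely to hide a strong peak in all three replicates.

So yes, go ahead as it stands. You are selecting on the very signal you will measure, in the same sample conditions, and I'm confident that this is the right way to make the shortlist.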